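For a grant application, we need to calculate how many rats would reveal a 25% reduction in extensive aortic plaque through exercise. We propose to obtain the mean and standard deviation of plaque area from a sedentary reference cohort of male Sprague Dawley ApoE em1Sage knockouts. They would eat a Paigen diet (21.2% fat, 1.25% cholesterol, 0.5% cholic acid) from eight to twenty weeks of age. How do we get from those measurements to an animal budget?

Verify survival on the feed before committing the reference cohort. Young males of this line die within roughly two weeks on that recipe, although findings are mixed across laboratories.

The calculation shows why this comes first. For 80% power at a two-sided 5% significance level, each group needs about n = 16σ²/(0.25μ)² measured aortas, where μ and σ are the mean and standard deviation of plaque area. If a fraction s survives, you must enroll n/s rats. Both μ and σ come from rats alive at twenty weeks, so as s approaches zero, the budget grows without limit and its inputs disappear.

Look for in-house records matching line, sex, age, diet and duration. Without them, pilot three or four knockouts against normal-diet controls for a minimum of four weeks, inspecting twice daily under approved humane endpoints. Death or distress means withdrawing the feed and testing a gentler one. A clean pilot is too small to fix s, so follow it with the monitored reference cohort and normal-diet controls, and budget from that cohort's μ, σ and s.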